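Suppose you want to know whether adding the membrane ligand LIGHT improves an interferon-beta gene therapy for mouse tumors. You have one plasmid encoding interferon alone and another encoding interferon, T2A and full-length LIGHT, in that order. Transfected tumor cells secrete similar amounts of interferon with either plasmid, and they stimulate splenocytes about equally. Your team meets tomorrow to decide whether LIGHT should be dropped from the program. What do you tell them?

The usual answer is that expression was matched and LIGHT added nothing, but that answer uses the cytokine as proof that the ligand was displayed. Sharing a reading frame gives you no such proof. LIGHT is a type II membrane protein, and when one of those follows a secreted protein across 2A, it can be almost absent from the surface while secretion carries on. You may have compared interferon with interferon.

So ask for time to build a version with LIGHT in front. Start with the Kozak sequence and the whole ligand, including its signal anchor. Give it no signal peptide, and take off its stop codon. Then add T2A, and finish with interferon, complete with its signal peptide and a stop.

Someone will object that this leaves about twenty residues on the end that binds the receptor. It does, and they may reduce activity. But a perfect C-terminus is of little use on a protein that never reaches the surface.

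Next, transfect both orders and a mixture of separate plasmids, holding total DNA constant. After roughly two days, run flow cytometry for LIGHT on intact cells and an ELISA on the medium. Throw out any arrangement that loses either product. You need this check because the effect is known from 4-1BBL and IL-12, its cause is unsettled, and LIGHT may behave differently.

Now repeat the co-culture against interferon alone at comparable cytokine output, including the separate plasmids so that you also test unmodified LIGHT. If the linked version is weak, look for uncleaved product on an immunoblot. Do not abandon a well-expressed construct on that assay alone, since it may still work in animals.

You can judge what LIGHT contributes only after you have tested cells that actually display it.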